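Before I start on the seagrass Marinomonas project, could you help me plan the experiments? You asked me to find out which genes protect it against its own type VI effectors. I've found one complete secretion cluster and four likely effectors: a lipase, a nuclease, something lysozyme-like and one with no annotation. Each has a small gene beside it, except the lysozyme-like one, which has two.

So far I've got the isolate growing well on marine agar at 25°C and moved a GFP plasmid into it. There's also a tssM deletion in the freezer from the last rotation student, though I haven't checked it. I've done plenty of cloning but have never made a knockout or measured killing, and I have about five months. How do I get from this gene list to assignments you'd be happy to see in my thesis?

I'd be happy with an assignment where deleting an effector and its neighbour makes cells sensitive to the parent, and restoring the neighbour alone rescues them.

Spend the first month establishing killing. Sequence across the tssM deletion, then compete that strain and wild type against marked E. coli. Mix at OD600 10 and five attackers per prey, spot 10 µl on dry marine agar at 25°C, and count selectively at 0, 4 and 24 hours. Look for at least a tenfold difference across three independent cultures. If there's none, vary growth phase and medium, and check Hcp secretion.

In months two and three, delete each effector together with its candidates, since removing immunity alone may be lethal. Conjugate in a sacB vector with 800 bp flanks, testing sucrose selection early and keeping sea salts in the plates. For the lysozyme-like locus, remove both small genes and add them back singly and together. Even if one suffices, the other might block a second toxic domain that spares Marinomonas but kills other species.

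Use month four for competitions, including empty-vector prey and tssM attackers, and keep month five for repeats and writing.

Meanwhile, clone each effector under arabinose control in E. coli, with and without its candidates, repressing with glucose. Keep the nuclease cytoplasmic, export the lipase and lysozyme-like protein to the periplasm, and try the unknown both ways. If structure prediction suggests two toxic domains, test each separately. Rescue there gives you a defensible chapter even if the knockouts stall.

If a domain harms E. coli but its partner seems dispensable in Marinomonas, repeat the competitions against E. coli carrying neither, either or both candidates, time permitting. Use an attacker that still secretes Hcp but lacks its other antibacterial effectors, whose killing would mask rescue.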